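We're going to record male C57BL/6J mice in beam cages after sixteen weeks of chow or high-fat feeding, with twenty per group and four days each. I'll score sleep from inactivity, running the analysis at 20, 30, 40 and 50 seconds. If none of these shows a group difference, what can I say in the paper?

All four analyses inherit one assumption, that a relationship worked out in one population holds in another. When it doesn't, the new population tends to look misleadingly like the old. Someone using adult brain landmarks in two-week-old rats, for example, expects slow waves to invert at the adult depth, when they really invert much deeper.

Your borrowed landmark is the link between stillness and sleep in lean mice, and you risk announcing that obese mice sleep normally. EEG puts them about one to two hours higher daily, notably in the dark. Broader bodies may interrupt beams with smaller movements, but that is conjecture, and the evidence supplies no correction factor.

Beam scoring can wipe out this difference, and every cutoff you list fails to match EEG, so a consistent null wouldn't establish equal sleep. Diet can also increase sleep without an equivalent fall in movement. Describe your data as locomotor activity, by phase and in two-hour bins, and state that they cannot show whether sleep differs. For that claim, record EEG/EMG.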